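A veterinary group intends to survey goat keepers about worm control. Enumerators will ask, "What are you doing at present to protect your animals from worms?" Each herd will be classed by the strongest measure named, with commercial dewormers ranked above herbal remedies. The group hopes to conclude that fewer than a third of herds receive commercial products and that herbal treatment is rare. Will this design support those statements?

The design supports statements about what keepers volunteer, and its ranking hides herbal treatment in any herd that also receives a commercial product.

There is also a risk in the question. Among women at selected sites in four African countries, describing and asking about each contraceptive after an open question usually raises reported modern use by a few percentage points. Results differ between labs, and whether goat keepers respond similarly needs checking.

1. Run a pilot with a fixed reference period. Ask the open question first, so that unaided answers are preserved.
2. Describe and ask about every treatment not mentioned, both commercial and herbal. Include keepers who said they do nothing, and allow extra time. Prompting only for herbs would assume that commercial products are already fully reported.
3. Record volunteered and prompted answers separately. Their difference shows how much the conclusion depends on the questioning.
4. With consent, check commercial treatments against veterinary or sales records. Calculate the share confirmed for prompt-only reports and for volunteered reports. Extra answers may be overlooked treatments or overreporting. Similar shares point to real missed use of those products, whereas a much lower prompt-only share suggests overreporting, though informal purchases may leave no record.
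5. Sort herds into commercial-only, herbal-only, both and neither, before and after prompting. This keeps combined treatment visible.
6. Report results by strongest measure and again with every treatment counted. Commercial prevalence is the same under both rules, but herbal prevalence under the second is herbal-only plus both.

If the pilot shows added reports that survive the checks, keep the full list in the main survey and publish both estimates. Claim that fewer than a third of herds receive commercial products only if both estimates, allowing for sampling error, support it. Judge whether herbal treatment is rare from the count that includes every treatment.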